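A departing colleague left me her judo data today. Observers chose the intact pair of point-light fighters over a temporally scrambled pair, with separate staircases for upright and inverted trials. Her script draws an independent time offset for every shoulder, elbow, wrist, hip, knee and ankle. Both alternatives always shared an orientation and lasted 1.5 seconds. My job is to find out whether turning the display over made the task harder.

Most people would start by fitting a threshold for each orientation and comparing them within observers. Is there any reason for me to do otherwise?

That comparison can mislead when the scrambler moves each arm or leg as one piece. The foil then keeps natural limb motion and probably still looks like a person, so upright and inverted thresholds can match even though observers see biological motion. Her script, however, gives every joint its own offset. An elbow is already out of step with its wrist and shoulder, and this sort of scrambling is expected to show an inversion cost. Sharing offsets between limbs would help if I needed a matched whole-limb control, but my question doesn't call for one.

I'll go ahead with the ordinary analysis. After checking that the staircases settled, I'll fit each observer's two psychometric functions, read off the 75 percent correct points, and divide inverted by upright. Then I'll summarize those ratios with a confidence interval. If they are reliably above one, I'll report an inversion cost.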